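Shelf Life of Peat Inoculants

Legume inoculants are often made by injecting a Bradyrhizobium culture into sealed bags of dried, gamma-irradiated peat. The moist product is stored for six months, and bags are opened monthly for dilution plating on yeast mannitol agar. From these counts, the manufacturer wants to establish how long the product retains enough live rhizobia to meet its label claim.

Total counts can overstate shelf life because even 50 kGy does not guarantee sterile peat. Rare survivors may escape an initial test, then multiply in the moistened bag. Inject replicate bags with sterile broth, store them alongside the product and plate both monthly, keeping plates for at least a week. Identify each colony type from the product by strain-specific PCR, and multiply the total by the fraction of colonies confirmed. Without controls or identification, the count is only an upper bound. Irradiation failure rates are poorly known, so check every batch.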